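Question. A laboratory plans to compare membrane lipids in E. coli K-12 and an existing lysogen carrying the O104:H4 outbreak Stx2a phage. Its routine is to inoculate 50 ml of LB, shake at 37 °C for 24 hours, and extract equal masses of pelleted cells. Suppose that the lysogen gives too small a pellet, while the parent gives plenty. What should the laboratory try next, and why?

Model answer. Harvesting at a fixed late hour assumes that biomass, once formed, stays there. A population carrying a latent means of self-destruction can break that assumption, because a change such as the end of growth may set it off. A poor harvest can then mean that collection came too late.

The prophage provides such a means here. Reading the small pellet as undernourishment would suggest richer broth or longer incubation, neither of which addresses lysis. Scaling up might provide enough material, but would compare the lipids of survivors and debris with those of intact parent cells.

With this phage, a K-12 lysogen in plain LB can grow at the normal rate and then lose density early in stationary phase, ending at about 10-30% of its parent's OD. It probably undergoes induction without any added agent, a behaviour that cannot be assumed of all Stx2a lysogens.

The next experiment should be a 24-hour pilot curve for both strains, with qPCR of a phage gene against a chromosomal gene in the exponential starter and final whole culture. A peak and decline with a sharply increased ratio would support induction. In that case, the laboratory should harvest both strains at the same exponential OD, well before the peak, pooling cultures if necessary.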